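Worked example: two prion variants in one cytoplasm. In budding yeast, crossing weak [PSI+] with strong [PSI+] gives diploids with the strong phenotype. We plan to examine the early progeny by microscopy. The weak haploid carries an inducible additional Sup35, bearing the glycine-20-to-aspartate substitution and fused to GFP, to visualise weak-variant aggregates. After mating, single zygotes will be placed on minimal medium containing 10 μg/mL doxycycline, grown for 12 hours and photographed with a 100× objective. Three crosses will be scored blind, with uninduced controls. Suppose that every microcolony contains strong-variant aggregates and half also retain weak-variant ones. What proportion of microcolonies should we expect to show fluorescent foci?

Let's start with what makes a focus. Soluble Sup35–GFP gives a diffuse glow, and we see a dot when existing aggregates recruit it. Every microcolony has strong aggregates, so our answer depends on which templates this reporter can join.

If we had used wild-type Sup35–GFP, both variants would recruit it and nearly everything would score positive. But we have put a charged aspartate at position 20, within the amyloid-forming region. Prion variants fold that region differently, so a substitution can be incompatible with one fold and tolerated by another, which is the basis for using G20D to see the weak variant. To spoil the count, the strong fold would have to recruit enough mutant protein to make visible dots despite that barrier. Occasional incorporation would not be enough, and the dominance of the strong phenotype tells us nothing about its ability to accept the mutant.

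Could the reporter clump by itself? Overproduced Sup35 can form new aggregates, especially in [PIN+] cells, but this is favoured by high, prolonged expression. We have only 12 hours, roughly four to six divisions, and seeded growth should be much faster than nucleation. Spontaneous foci would have to arise in a sizeable share of the microcolonies lacking weak aggregates to move our answer much, which seems unlikely. Uninduced controls cannot test either possibility, since they contain little reporter, so an induced cross of a [psi−] reporter strain with the strong parent is the useful check.

We should therefore expect foci in about half of the microcolonies, those retaining weak-variant aggregates, though not necessarily in every cell within them. The rest should show mainly diffuse fluorescence despite carrying the strong variant.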